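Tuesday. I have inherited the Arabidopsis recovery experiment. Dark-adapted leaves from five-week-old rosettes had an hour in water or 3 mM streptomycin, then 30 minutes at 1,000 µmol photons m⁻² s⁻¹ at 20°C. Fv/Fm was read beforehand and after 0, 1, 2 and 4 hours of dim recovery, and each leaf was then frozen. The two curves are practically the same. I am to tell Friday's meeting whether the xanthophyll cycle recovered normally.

My first impulse is to say yes, since the epoxidase is nuclear-encoded and there is no extra photoinhibition. But neither fact measures epoxidation, and streptomycin can slow it under just these mild conditions. I need the freezer box and the HPLC.

I will quantify zeaxanthin, antheraxanthin and violaxanthin, then plot the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z). The peaks come first, because a higher endpoint could merely reflect a higher start. If they agree and the treated curve falls more slowly, I have evidence of reduced epoxidation.

The gap may be only ten points or so. I will use the scatter to decide whether we need more plants. If I see nothing, I should check uptake by confirming that the drug prevents Fv/Fm recovery after severe stress.

On Friday I must be careful about mechanism. The effect seems indirect, but the evidence is thin and a response to blocked repair remains a hypothesis. Testing direct inhibition would take a thylakoid assay, and claiming degradation would take total-leaf immunoblots.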